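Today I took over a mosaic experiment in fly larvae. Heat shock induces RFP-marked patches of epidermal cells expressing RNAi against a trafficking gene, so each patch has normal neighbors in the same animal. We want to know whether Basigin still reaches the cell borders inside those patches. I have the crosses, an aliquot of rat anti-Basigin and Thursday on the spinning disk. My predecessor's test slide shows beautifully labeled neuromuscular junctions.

The routine would be to fix, stain and take bright junctions as proof that all went well, but that order can leave epidermal Basigin invisible while nerves and junctions label normally. Having control cells next door won't save me, because patch and neighbors could both be blank. Epitope masking is a possible explanation, though the cause is unknown. What matters most is letting the antibody bind before fixation.

Here is my plan for the bench.

1. I'll dissect fresh fillets and cover them, still alive, with anti-Basigin for 15 minutes at room temperature. I'll begin at 1:100 in saline, leaving out detergent so the membranes stay whole.
2. I'll rinse off unbound antibody with three changes of PBS, 3 minutes apiece.
3. I'll fix at once in 4% paraformaldehyde, shaking gently for 18 minutes at room temperature.
4. I'll wash, permeabilize and block with Tween-20, taking 0.3% as a first guess. This antibody is said to require Tween instead of Triton X-100, although that substitution cannot restore the epidermal signal by itself.
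5. I'll counterstain with anti-Coracle for cell borders and anti-HRP for dendrites.
6. I'll add secondaries, wash and mount, keeping Triton out to the end.

Some siblings will be fixed first and others will get no primary, all with the same exposure and laser power. I'll adjust the dilution using RFP-negative epidermis, where I expect borders and some dendrite stretches to label along with Coracle. Only animals with that signal can be scored, and I'll compare borders between two marked cells with borders between two unmarked cells.

Support for this approach is qualitative, and antibodies can cluster proteins on living cells, so I'll check the normal pattern against a Basigin GFP trap. If a patch goes dark, I can claim less accessible surface Basigin. Protein held inside those cells would escape this stain.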